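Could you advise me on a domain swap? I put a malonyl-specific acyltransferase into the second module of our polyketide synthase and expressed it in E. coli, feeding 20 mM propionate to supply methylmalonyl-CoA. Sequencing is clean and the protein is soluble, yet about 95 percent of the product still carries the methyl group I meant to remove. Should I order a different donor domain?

Keep this one until you have tested it with enough substrate. Your cells have so little malonyl-CoA relative to methylmalonyl-CoA that a sound domain could give that result. Add Rhizobium trifolii matC and matB for malonate import and activation, then feed 20 mM neutralized sodium malonate alongside your propionate at induction. The ratio can move more than a hundredfold, though domains may vary. Compare both hosts with and without malonate, check that desmethyl titre itself increases, and judge from the supplemented matBC culture. If little changes, first confirm that malonyl-CoA rose.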